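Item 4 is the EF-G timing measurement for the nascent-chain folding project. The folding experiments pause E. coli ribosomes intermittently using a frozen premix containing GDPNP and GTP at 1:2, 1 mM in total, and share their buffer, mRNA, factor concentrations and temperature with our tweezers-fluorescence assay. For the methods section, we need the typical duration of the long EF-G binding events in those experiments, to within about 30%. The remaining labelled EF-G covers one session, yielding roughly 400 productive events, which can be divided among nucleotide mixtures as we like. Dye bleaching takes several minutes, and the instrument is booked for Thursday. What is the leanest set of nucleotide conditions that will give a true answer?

The tempting shortcut is pure GDPNP, since nearly every binding event would then be long. But I need the duration in the folding experiments, where GTP is also present. The two would agree only if a long event were simply one EF-G holding one analogue molecule until it left. If nucleotide can exchange while the factor is bound, or GTP-loaded factor helps end a pause, the duration will depend on the mixture. Pure GDPNP could then give me a precise number for the wrong situation.

A titration would explore that dependence, but the methods section needs no mechanism, and splitting 400 events weakens the only condition that matters. Even a freshly made 1:2 mixture has a different history from the frozen premix, because either nucleotide can degrade in storage and the original concentrations may be slightly off. Using the premix itself carries all of that into my measurement. Buffer, mRNA, factor concentrations and temperature already match.

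Will it give enough long events? I can't assume a third, because EF-G need not load the two nucleotides equally. If only a tenth are long, I have 40, and for roughly exponential dwells the standard error on the mean is about 16%. Even 20 gives about 22%. That is adequate, provided they separate from the brief GTP events, as they should if they produce recognisable pauses, and it argues for keeping every event in one condition.

Bleaching could shorten all my measured dwells alike, but a dye lasting several minutes has little effect on events of seconds to a few tens of seconds, which is what I expect from intermittent pausing. The label could alter release, though productive translocation is some reassurance, and no extra nucleotide condition would test that.

On Thursday I will spend the whole session on one condition, the folding experiments' own frozen 1:2 GDPNP:GTP premix at 1 mM total, and report the mean duration of the long population with its uncertainty. I am fairly confident that this will land within 30%.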